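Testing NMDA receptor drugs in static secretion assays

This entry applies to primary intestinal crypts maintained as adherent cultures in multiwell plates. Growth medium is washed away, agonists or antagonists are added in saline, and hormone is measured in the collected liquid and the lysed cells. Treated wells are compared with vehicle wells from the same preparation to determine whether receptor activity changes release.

1. Include 1.2 mM MgCl₂ in washes and, by default, treatments. Removing it relieves receptor block but can rapidly strip crypts from the plate. Neither calcium in the saline nor success with GLUTag cells makes omission safe.
2. Validate any reduction first, because detachment has been described only qualitatively. Expose spare wells to 1.2, 0.6, 0.3 and 0.1 mM with the assay's exact timing and handling.
3. Select the lowest level equivalent to 1.2 mM in matched-field crypt counts, LDH leakage, resting secretion and forskolin/IBMX response. Cells must stay healthy as well as attached.
4. If no reduction passes, consider modest KCl depolarization to weaken the block. This needs validation and KCl-matched controls, since potassium itself evokes release.
5. Apply antagonists alone and with agonist plus glycine, allowing for a rise or a fall. Do not take a lack of effect as proof that receptors are absent, because Mg²⁺ can mask them.
6. Examine wells at collection and centrifuge the supernatants. Higher percentage release alongside missing crypts or reduced total hormone may be an artefact.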